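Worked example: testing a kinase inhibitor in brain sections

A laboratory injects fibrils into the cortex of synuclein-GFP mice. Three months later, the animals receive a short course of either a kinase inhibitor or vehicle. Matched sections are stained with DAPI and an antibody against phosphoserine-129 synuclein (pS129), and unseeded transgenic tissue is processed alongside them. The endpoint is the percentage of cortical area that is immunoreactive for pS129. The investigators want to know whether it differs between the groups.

Detection by pS129 causes trouble when it decides which cells enter a count of inclusion-associated death. In synuclein-GFP mice, a minority of inclusions lack the modification and often lie in pyknotic cells. Such counts must begin from GFP morphology and distinguish neurons from longer-lived astrocytes.

Here, however, the endpoint is pS129 immunoreactivity itself. An inclusion without pS129 correctly contributes nothing, and no death rate is being estimated. Ordinary thresholding of the antibody channel is appropriate.

1. Code the slides so that the analyst does not know the treatment. Take sections at regular intervals over the same range around the injection site.
2. Outline the cortex from anatomical landmarks in DAPI. Exclude folds, tears and the needle track by a rule fixed in advance.
3. Image the whole outline, or sample it on a grid with a random start. Keep laser power, gain and imaging depth constant, and avoid saturation. Include both groups in every staining and imaging batch.
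4. Choose one background correction and one threshold. Sections without primary antibody show nonspecific secondary signal and autofluorescence, while the unseeded tissue shows baseline staining.
5. Apply those settings to every image. For each mouse, calculate 100 × total pS129-positive area ÷ total cortical area examined.
6. Compare the groups with the mouse as the experimental unit, using Welch's t-test if the distributions are suitable. Report the difference and its confidence interval, and confirm that modest changes in threshold leave the conclusion intact.

The result should be described in the terms in which it was measured. A smaller value in treated animals means that less of the cortex stains for phosphorylated synuclein, which answers the investigators' question. Claims about aggregate clearance or cell survival would need their own measurements.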